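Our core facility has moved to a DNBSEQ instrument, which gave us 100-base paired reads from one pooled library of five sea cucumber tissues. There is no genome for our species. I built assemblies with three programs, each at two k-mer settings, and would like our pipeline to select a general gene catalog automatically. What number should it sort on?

Have the pipeline report both TransRate and RSEM-EVAL from the same reads, then resolve conflicts with separate measurements. Retain the assemblies with the most proteins covered nearly end to end by one contig, and among close contenders choose low BUSCO duplication and few uncovered bases.

Sorting on one score builds in its preferences, whichever short-read instrument you use. RSEM-EVAL can reward a complete but bloated, misassembled catalog despite charging for size, whereas TransRate can reward a tidy, fragmented one. Reports are inconsistent and settings matter, so compare the two orderings yourself before automating.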